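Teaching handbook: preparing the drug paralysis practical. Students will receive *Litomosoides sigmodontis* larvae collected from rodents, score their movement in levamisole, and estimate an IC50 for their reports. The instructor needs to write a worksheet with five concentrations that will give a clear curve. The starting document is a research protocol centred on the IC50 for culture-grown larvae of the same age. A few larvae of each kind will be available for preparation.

1. Leave the worksheet doses blank initially. Host-reared heartworms withstand far more levamisole than cultured ones, probably because culture produces frail larvae, and a similar gap here would give students no curve.
2. Compare a few age-matched larvae from both sources for six days in vehicle and at 1, 10, 100 and about 300 times the cultured IC50, excluding precipitated doses. This locates the response cheaply.
3. If rodent-larva immotility stays below 50%, teach students to report "above the highest usable dose". Otherwise, print five concentrations centred on that crossing.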